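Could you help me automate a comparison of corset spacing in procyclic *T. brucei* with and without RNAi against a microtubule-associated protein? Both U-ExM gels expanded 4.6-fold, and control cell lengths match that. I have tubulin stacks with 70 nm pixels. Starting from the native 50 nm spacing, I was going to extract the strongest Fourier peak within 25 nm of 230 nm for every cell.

Hold off on that window. Corset periods run near 300 nm, apparently sixfold expanded, even when gels, cell lengths and round axonemes indicate roughly 4.7-fold. One structure cannot calibrate another.

1. For each condition, average-project the corset layer in about ten flat patches.
2. Search their Fourier transforms across the stripes, from 185 to 460 nm.
3. Confirm that the dominant band alone recreates the stripes and that deleting it largely removes them.
4. Build your window around those measurements, covering both conditions. Trust them over 300 nm, which comes from one protocol.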